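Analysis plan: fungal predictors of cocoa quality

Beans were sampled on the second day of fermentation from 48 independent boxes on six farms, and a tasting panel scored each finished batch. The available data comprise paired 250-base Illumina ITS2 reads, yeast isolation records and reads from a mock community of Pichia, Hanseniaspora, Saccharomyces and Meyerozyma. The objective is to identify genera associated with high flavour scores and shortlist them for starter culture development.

**Rationale.** Reads will be individually quality-trimmed before any filtering. ITS2 quality can fail partway through the reads of specific taxa, around forward base 200 in Meyerozyma. Ordinary DADA2 processing may then discard those pairs, hiding a useful yeast and creating false associations for others. Allowing more expected errors would not remove the tails that prevent merging.

**Inspection.** After primer and read-through removal, we will plot quality per sample in both directions, noting abrupt declines or spreading quartiles. Clean plots will not exempt a sample, because scarce taxa barely affect them.

**Trimming.** All libraries will undergo Trimmomatic paired-end processing with SLIDINGWINDOW:5:20, which ends a read once five consecutive bases average below Q20. Orphaned mates will be dropped.

**Denoising.** We will apply filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Error learning, denoising and merging will use the resulting variable-length reads, followed by chimera removal and classification.

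**Retention.** Counts through merging will be reported against raw totals, and outlying losses investigated. Mates must jointly cover the amplicon length plus 12 bases. If long amplicons, such as those of Saccharomyces, are lost, we will evaluate a gentler window, concatenated pairs or forward reads alone.

**Sensitivity.** A parallel run will omit window trimming. We will tabulate counts and log2(trimmed relative abundance / untrimmed relative abundance) for each genus and box, with newly detected genera listed apart. Counts will distinguish actual losses from dilution by a recovered genus.

**Validation.** Support for this approach comes from few sample types, the mechanism is unconfirmed and the settings are not known to be optimal. Both runs will therefore be checked against the isolation records and the mock. Genome size and ITS copy number preclude an exact match to DNA mass proportions.

**Association.** Using the validated table, we will regress flavour score on each genus's centred log-ratio abundance, adjusting for farm and controlling the false discovery rate. Candidates whose ranking depends on processing will be flagged.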